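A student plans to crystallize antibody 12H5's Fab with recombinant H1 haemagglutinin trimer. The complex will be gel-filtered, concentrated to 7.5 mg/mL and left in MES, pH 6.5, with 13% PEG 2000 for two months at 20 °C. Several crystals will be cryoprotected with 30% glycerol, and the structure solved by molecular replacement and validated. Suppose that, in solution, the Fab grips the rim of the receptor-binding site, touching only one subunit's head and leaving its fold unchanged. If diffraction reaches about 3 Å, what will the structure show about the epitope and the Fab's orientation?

The structure should show the Fab bound to the rim of the receptor-binding site, contacting a single head at the same angle as in solution. At about 3 Å, the backbone, the contacting antibody loops and most interface side chains can be placed, although individual hydrogen bonds will be less certain and few waters will be visible.

Two months at 20 °C is long enough for traces of protease to trim haemagglutinin, so the crystals could contain only Fab bound to isolated heads. That would mislead if the epitope spanned subunits or needed the trimer to hold its shape. Here, all the contacts lie within one head, a disulfide-stabilized domain that folds independently, and those contacts set the Fab's angle. Loss of the stem would be apparent during molecular replacement, and superposing the head on an intact H1 trimer would recover the orientation relative to the whole spike.

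The expected reading therefore holds. Whether the crystals contain trimers or heads, they should reveal the true rim epitope and binding orientation.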